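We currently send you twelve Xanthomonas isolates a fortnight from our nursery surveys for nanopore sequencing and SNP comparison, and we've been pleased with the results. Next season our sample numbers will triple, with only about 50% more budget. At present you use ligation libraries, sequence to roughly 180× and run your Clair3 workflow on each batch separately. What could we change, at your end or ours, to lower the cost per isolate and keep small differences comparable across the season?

I'd switch to rapid barcoding and run all 36 isolates on one flow cell each fortnight. The same yield gives about 60×, usually enough for SNP comparison, with cheaper preparation. We should first subsample existing reads and rerun a few known close pairs to confirm accuracy and cost. If rapid libraries yield too little, we can pool 36 by ligation.

For comparability, we'd fix the reference for each lineage, software versions and filters, then analyse the season cumulatively, treating uncertain positions as missing. Clair3's strict haploid setting may discard real SNPs as mixed calls, so we'd also trial a second caller on your existing reads, checking sites from either in every isolate. A repeated control isolate would reveal drift.

At your end, confirm Xanthomonas by PCR and send pure cultures, or DNA if you can extract it consistently. If money remains tight, submit one isolate per host lot and freeze the rest for follow-up.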